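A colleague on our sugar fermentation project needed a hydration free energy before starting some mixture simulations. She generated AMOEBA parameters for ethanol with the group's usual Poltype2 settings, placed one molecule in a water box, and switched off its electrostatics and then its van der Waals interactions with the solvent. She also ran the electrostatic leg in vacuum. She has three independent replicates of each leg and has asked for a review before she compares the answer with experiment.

The setting worth a moment's thought is the customary reduction of hydroxyl oxygen quadrupoles to 0.6 or 0.7 of their gas-phase values. It causes trouble when carried over to dilute glucose, where weakened hydrogen bonding at five hydroxyls leaves hydration roughly 4–6 kcal/mol less favorable than the usual, somewhat uncertain, reference. For that sugar I would ask for full quadrupoles.

Her solute is ethanol, however. Small alcohols are the molecules on which the reduction was tuned, so she is using it as intended and should keep it. Sugar elsewhere in the project has no bearing on these parameters.

She can finish the analysis as planned. For each replicate, she should take the free energy of switching off electrostatics in vacuum, then subtract the free energies of switching off electrostatics and van der Waals interactions in water. She should report the mean with an uncertainty drawn from the three replicates, and compare it with an experimental value in the same standard state. I see no reason to change the parameters or rerun anything.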